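A trial that runs out of one nutrient can understate what living things will do. Water-filter carbon preloaded with sucrose grows fewer bacteria than broth-loaded carbon in closed flasks, because minerals run short. Under flowing water, which probably replenishes them, sucrose wins. Repeating the flask trial would only make the wrong choice look more certain, as it would for any undersupplied test.

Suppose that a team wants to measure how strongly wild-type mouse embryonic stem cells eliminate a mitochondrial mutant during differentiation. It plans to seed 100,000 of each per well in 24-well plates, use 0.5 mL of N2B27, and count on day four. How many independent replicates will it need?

Each well is a closed flask with many mouths to feed, and the ingredient at risk is proline. Oddly, shortage helps the mutants, because proline represses the stress response that sustains them. Crowding probably depletes it, so the team could precisely measure an artificially small effect.

Elimination can be strongest in sparse cultures, though not all laboratories agree, so check density before fixing replicate numbers. Pilot 10,000, 20,000 and 40,000 of each genotype per well beside the original plan, with monocultures at matching totals. Flow is unnecessary: replace the medium daily, keeping its volume fixed and its proline near 0.2 mM. Pick the density with the strongest elimination and healthy monocultures, then calculate replicates from the effect and variability found there.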